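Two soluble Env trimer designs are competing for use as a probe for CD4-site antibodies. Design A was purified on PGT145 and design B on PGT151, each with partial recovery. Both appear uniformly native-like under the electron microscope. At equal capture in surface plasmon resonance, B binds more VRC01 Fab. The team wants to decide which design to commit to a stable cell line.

Let glycoform i have abundance fᵢ, column recovery rᵢ and Fab occupancy nᵢ. Measured occupancy is then

N = Σfᵢrᵢnᵢ / Σfᵢrᵢ.

Whenever recovery and occupancy covary, N depends on the column, however distant the epitopes or native the fold. PGT145 selection alone could therefore explain A's deficit, although that direction needs checking for each construct.

Split each design's harvest across both columns and less selective 2G12, polish identically, and titrate Fab at matched capture. Calculate N = (maximum Fab response / captured trimer response) × (trimer mass / Fab mass). Rank designs within each column, then choose design and column together.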